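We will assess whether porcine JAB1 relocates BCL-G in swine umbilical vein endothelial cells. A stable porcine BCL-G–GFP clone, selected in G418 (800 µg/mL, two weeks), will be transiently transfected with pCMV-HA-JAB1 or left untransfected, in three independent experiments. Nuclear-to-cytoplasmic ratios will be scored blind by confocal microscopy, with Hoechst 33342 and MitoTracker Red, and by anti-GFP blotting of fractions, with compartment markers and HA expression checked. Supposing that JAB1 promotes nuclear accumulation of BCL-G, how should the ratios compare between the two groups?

I'm following a fusion protein, so my first question is whether JAB1 could move it by acting on GFP. For that to explain a shift, JAB1 would need to bind the tag or alter its transport strongly enough to redistribute a good share of the fusion. I see no particular reason to expect that. GFP has no dedicated localisation signal or established affinity for JAB1, and the same tag is present in both groups. Free GFP released by cleavage could enter nuclei, but the anti-GFP blot would separate that band, at about 27 kDa, from the much larger fusion. A GFP-only control would be reassuring, though I wouldn't expect it to change the reading.

I also wonder about comparing transfected with untransfected cells. Transfection causes some stress, and BCL-G has been linked to apoptosis, so rounded or dying cells could give misleading ratios. That would have to affect a substantial share of the scored cells, however, and Hoechst and MitoTracker should reveal condensed nuclei and damaged mitochondria. An empty-vector transfection would tighten the attribution to JAB1, but I have no reason to think stress would reverse the shift.

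Then I think about how many cells actually receive JAB1. Endothelial cells can transfect modestly, and the blot averages over all of them. If, for illustration, a quarter doubled their nuclear signal, the pooled nuclear signal would rise by only about 25%. That reduces the apparent effect while preserving its direction.

On the stated supposition, I expect a higher nuclear-to-cytoplasmic ratio of BCL-G–GFP in the HA-JAB1 group than in untransfected cells by both methods. Confocal images should show more GFP overlapping Hoechst, most clearly in HA-positive cells if these are identified, and the blots should show a greater nuclear share of full-length fusion, probably with a smaller difference because of the non-expressing cells.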